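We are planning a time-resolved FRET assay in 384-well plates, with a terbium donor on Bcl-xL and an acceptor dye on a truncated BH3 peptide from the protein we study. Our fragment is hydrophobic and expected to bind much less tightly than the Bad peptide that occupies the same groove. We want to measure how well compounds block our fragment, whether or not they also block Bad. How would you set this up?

Most people would label their own fragment and add more protein if the signal was poor. But a weak tracer forms little complex at low concentrations, and extra protein will not fix a conjugate that precipitates, which in practice can happen after labeling.

If your conjugate proves weak or insoluble, move the acceptor to the Bad peptide. Anything that displaces it from the groove will reduce FRET, including your unlabeled fragment. This kind of swap is established by polarization in a spectrometer, for Mif2 and Ame1 on yeast Mtw1-Nnf1, so validate it for your pair and reader.

Check that labeled Bad stays dissolved, measure its binding curve, and choose concentrations giving about half-maximal binding. Titrate your unlabeled fragment beside a nonbinding peptide, and accept the assay only if the fragment alone produces a sigmoidal decline. Put that fragment on every plate as the positive control. Because displacement does not establish identical contacts, confirm by pull-down that active compounds block your fragment, and advance those that do.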